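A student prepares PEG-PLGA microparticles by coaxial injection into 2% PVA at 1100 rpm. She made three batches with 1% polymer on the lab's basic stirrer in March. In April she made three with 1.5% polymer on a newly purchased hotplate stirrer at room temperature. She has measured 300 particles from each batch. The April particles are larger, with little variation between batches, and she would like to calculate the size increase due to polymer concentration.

Begin with droplet breakup. Over ordinary stirring speeds, diameter falls roughly in inverse proportion to the setting N. A batch mean can therefore be written as

D ≈ K(formulation) × H(stirrer) × E / N.

Here K describes the liquids, E is random batch variation, and H accounts for the agitation a particular machine delivers at that setting.

Divide April's diameter by March's. The setting cancels, leaving, apart from noise,

D(April)/D(March) = [K(1.5%)/K(1%)] × [H(hotplate)/H(basic)].

She wants the first bracket, but has measured the product. Reading it as a concentration effect assumes that the second bracket equals one, whereas two models can differ by about a third.

More replicates would only average away E, because H is shared by every batch on a machine. She might object that so large a ratio requires a speed error of hundreds of rpm. However, the inverse rule describes turning the dial on one machine, and sets no limit on differences arising from coupling or plate design. Even the expected direction of the trend does not reveal how much belongs to each bracket.

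The equation shows that H cancels only within a stirrer, which leads to these steps.

1. Keep the vessel, bar and needle fixed, so that no further multipliers enter.

2. Make three independent 1% batches on the hotplate, measuring at least 200 particles as before. Comparing them with April's batches isolates concentration.

3. If both machines will stay in use, also make three 1.5% batches on the basic stirrer.

4. Take logs to turn the product into a sum, and fit log(D) = formulation + stirrer + interaction, with one row per batch. The interaction allows H to depend on formulation.

5. Confirm the concentration effect within each stirrer, and give separate ratios if they differ.

6. Keep the 1% recipe as a reference for future hardware changes.

Until then, she should report both sizes and say that two factors changed. Too little is known about H to look it up, so she must measure it at her own speed and viscosity.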